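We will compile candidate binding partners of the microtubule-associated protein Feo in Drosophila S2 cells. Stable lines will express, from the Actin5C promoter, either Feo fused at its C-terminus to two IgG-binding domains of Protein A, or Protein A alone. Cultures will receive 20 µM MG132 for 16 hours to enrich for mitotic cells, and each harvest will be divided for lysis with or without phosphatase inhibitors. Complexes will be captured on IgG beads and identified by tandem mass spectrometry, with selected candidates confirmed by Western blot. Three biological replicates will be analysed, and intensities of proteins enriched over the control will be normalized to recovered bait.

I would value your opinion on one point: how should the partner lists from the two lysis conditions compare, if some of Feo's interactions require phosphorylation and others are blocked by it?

Mass spectrometry measures peptides from whatever remains on the beads after washing, so it reflects both the complexes present at harvest and their rearrangement in the lysate. Inhibitors preserve phosphorylation, whereas without them endogenous phosphatases can remove docking sites and uncover blocked ones. Dividing each harvest gives both conditions the same starting material, and normalizing to bait corrects for differences in Feo recovery.

A C-terminal tag could mislocalize Feo and alter its partners, but it would have to disrupt folding or targeting substantially to invalidate the comparison. PRC1-family proteins dimerize through their N-terminal region, bind microtubules through a central domain and generally tolerate fusions at their flexible C-terminus. Serious disruption is therefore unlikely, and the same fusion is present in both conditions. Staining the central spindle in untreated cells would be a sufficient check.

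The signal could also be diluted by non-mitotic cells, because prolonged MG132 treatment arrests cells at several stages and holds mitotic cells before anaphase. Mitotic enrichment may be modest, and central spindle partners may be underrepresented. This limits coverage and the size of the differences, but should not reverse their direction. If phosphorylation had no influence on binding, or were unchanged during lysis, bait-normalized intensities would be about equal in both conditions. A difference in Feo phosphopeptides or gel mobility would show that the treatment had worked.

The lists should therefore overlap substantially, with a shared core of phosphorylation-independent partners and a subset favoured by each condition. Partners that require phosphorylation should be enriched with inhibitors, while those blocked by it should be enriched without inhibitors, provided that they can bind in the extract. The latter gains may be weaker because new complexes must form after dilution. Most differences should be changes in intensity rather than complete presence or absence, and the relevant phosphate could lie on Feo, the partner or a bridging protein.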